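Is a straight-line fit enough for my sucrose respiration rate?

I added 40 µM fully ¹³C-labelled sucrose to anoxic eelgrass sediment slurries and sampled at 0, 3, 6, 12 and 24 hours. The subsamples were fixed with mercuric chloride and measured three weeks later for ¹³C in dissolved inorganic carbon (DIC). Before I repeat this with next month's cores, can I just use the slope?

Not safely. Cells can survive heavy mercury dosing and turn leftover sucrose into ¹³CO₂ while vials wait, distorting your slope.

Next month, immediately freeze an unpoisoned aliquot at every sampling, zero included, and measure its labelled sucrose by GC-MS. Each vial must satisfy:

[DIC] × (¹³C atom fraction − natural fraction) ≤ 12 × (initial − remaining labelled sucrose).

Remove and report those exceeding this beyond combined measurement error, then fit. Small failures can still slip through. For your existing run, enriched time-zero vials would signal trouble, but clean ones cannot validate the rest.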